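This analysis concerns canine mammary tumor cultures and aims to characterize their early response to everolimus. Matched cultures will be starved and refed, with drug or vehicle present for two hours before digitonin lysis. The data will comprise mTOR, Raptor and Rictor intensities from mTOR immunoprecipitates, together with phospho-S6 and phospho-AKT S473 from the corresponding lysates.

Rictor and Raptor will both be outcomes, each calculated as its ratio to precipitated mTOR under drug divided by that ratio under vehicle. We anticipate that both may decline despite stable phospho-AKT, because survival of a complex through extraction need not track kinase output. Neither readout will substitute for the other, and low Rictor alone will not justify excluding a sample. Decreases will be described as reduced recoverable association. Because support comes largely from one mouse line, we will test this expectation in at least four biological replicates.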